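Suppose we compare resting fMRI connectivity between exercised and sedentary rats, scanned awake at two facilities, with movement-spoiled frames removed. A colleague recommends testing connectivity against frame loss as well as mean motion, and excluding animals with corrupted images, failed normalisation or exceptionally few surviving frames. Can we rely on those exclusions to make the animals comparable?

Scrubbing k of N frames leaves mean motion averaged over N − k, a figure that does not reveal k. Checked against that alone, connectivity can pass while varying with frame loss. Hence correlate denoised connections with k and (N − k)/N too, against shuffled-animal nulls.

The exclusions clear most failing sites in human resting-state CONN data; rats may respond differently. Apply them, setting the retention floor three interquartile ranges below the whole dataset's first quartile. Then retest all three measures, per facility and pooled, and let those results decide whether you proceed.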